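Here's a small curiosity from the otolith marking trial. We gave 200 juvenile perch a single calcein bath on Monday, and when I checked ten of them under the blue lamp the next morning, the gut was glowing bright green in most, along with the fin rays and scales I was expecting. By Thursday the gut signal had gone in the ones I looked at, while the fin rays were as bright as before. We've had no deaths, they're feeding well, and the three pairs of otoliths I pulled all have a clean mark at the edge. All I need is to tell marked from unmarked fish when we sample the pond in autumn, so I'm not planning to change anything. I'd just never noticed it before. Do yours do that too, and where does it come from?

A glowing gut is normal after a calcein bath, and it's familiar in other young fish, including zebrafish larvae. It is most likely dye that they swallowed during the bath, held in the mucus and gut contents, perhaps with some absorbed dye being cleared through the bile. It passes out over a few days, whereas calcein bound to the mineral in fin rays, scales and otoliths stays put, which is just what you saw by Thursday.

With clean otolith marks and fish that are feeding well, there's no reason to change anything.

For autumn, bear in mind that external marks fade in sunlight and get covered by new growth, so pond fish may look much dimmer than these do now. Check them in the dark, looking at the fin ray bases, the underside of the jaw and the centres of the scales, ideally beside a known unmarked perch so that autofluorescence doesn't fool you. The otolith will settle any doubtful fish, though the mark will lie inside the newer growth by then and may need a light polish to show. Store those three pairs dry and in the dark as your reference.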